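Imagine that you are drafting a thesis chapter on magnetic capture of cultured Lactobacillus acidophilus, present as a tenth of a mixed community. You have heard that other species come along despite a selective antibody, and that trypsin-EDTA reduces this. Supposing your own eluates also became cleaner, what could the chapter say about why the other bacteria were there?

Notice that the treatment changes several things together. Putting bead-bound cells into 0.25% trypsin-EDTA for 15 minutes at 37 °C before the column also warms them and replaces their serum-containing buffer. You can state firmly that this package reduces carry-over while preserving fluorescence and capture. Adhesion to the target is the probable cause, with beads, column and antibody as alternatives. To distinguish them, separate untreated communities with and without the target: far more contaminants with it supports attachment or trapping in clumps. Write "probably adhere", and credit the whole treatment.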